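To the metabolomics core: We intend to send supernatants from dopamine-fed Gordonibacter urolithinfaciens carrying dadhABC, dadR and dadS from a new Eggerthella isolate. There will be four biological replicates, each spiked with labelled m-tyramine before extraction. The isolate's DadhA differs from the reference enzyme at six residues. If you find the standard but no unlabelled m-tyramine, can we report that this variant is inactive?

Reply: Poor recovery or ion suppression would ordinarily be our first question, but a clear signal from your spike would answer it.

Our difficulty is that you would be judging a protein after removing it from most of its genetic neighbourhood. Genes that appear unrelated to a reaction can be indispensable to it, probably because they help to produce the enzyme or feed it electrons. Without them, good and bad variants give the same blank.

Your five-gene insert is inactive in Gordonibacter even with a functional DadhA. It works in a nonmetabolising Eggerthella strain, but that host presumably supplies the rest. You could thus condemn six harmless substitutions.

Before sending samples, rebuild around everything that dopamine induces at the locus, using dadhA–I plus dadR and dadS. Five of the added genes, dadhD–H, are essential in this host. Picking out the chaperone and ferredoxins won't suffice, since a helicase-domain protein and a hypothetical protein are among the five. Make two complete constructs differing only in dadhA, and submit them together. A blank from your variant becomes interpretable once the reference version yields m-tyramine.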